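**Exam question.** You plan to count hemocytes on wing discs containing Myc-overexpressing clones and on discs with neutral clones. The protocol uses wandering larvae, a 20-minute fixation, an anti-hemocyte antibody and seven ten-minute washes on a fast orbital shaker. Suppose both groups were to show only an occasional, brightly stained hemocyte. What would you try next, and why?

**Model answer.** A forceful cleanup stands between the specimen and the count. As any separation grows more stringent, it can begin taking the target along with the background. When fat is extracted from lipid samples with hexane, for example, adding water to the methanol layer drives more of the wanted ceramides into the waste.

Here the background is loosely stuck hemocytes, and the target is recruited ones, which probably attach more firmly. Hard shaking may have removed both, falsely suggesting that competition attracts none.

I would retain some washing, since unwashed discs can carry a variable load that also hides recruitment. Preferential loss from controls is the signal. I would switch to a nuclear reporter, fix for 30 minutes in 4% paraformaldehyde, as short fixation might contribute, and start with three or four gentle ten-minute washes.

Because findings are mixed across labs, I would check zero to five washes, choose a point with low, consistent controls and a positive control that retains cells, and repeat independently there.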